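Read hastily, a dim antibody signal in an old mouse marrow culture suggests unexpected blood lineages. It can instead come from mast cells, which grab antibodies indiscriminately, probably through their granules. A tube with those antibodies omitted cannot show this, whereas one with matched, irrelevant antibodies can.

Omission also misleads in assays of a truncated protein-tagging enzyme, HUWE1. A partner that normally hands over the tag can promote the reaction, by an unknown route, even in a form that cannot hold it. A disabled partner exposes what an empty place conceals.

In each case, the informative control keeps the material and removes only its supposed talent.

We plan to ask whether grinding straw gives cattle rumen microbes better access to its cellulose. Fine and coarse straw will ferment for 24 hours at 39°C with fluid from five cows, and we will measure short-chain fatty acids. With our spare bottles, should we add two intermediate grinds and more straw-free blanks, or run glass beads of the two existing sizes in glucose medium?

Straw's supposed talent is being edible, and its blank resembles the missing antibody or partner. Extra grinds would give a smoother curve, but each changes physical surface along with food access. Any response to surface alone would inflate the nutritional explanation.

Choose the beads. In gut communities, particles that feed nothing can lift acid production modestly, finer ones most, even after 24 hours in 5% glucose. The mechanism is unproven and results elsewhere are inconsistent, so a rumen effect is only a possibility to check.

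Use several washed bead masses, from none to 250 mg per mL, with identical glucose in each, since unfed microbes would reveal little. A physical effect should grow with mass and shrink with diameter. Beads match straw less closely than a control antibody matches its original, so compare size effects at similar surface area and regard any subtraction as approximate.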